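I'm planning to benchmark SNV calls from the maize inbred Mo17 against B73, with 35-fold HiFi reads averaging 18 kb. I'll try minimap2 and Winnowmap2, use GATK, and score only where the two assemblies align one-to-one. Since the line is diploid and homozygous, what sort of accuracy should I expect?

Consider what your method does with things its model leaves out. If it can only report them as novelties, ordinary material will generate false discoveries. Crystallographers hunting bound fragments see this when floppy protein loops, poorly represented by the average map, light up as hits.

B73 is your average map, and Mo17's additional sequence is what it leaves out. Those reads can align to related repeats in your scored regions, even at mapping quality 60. Expect good recall but clusters of spurious SNVs, possibly half of your calls. That is a heavier toll than polyploidy takes.

Also expect Winnowmap2 to trail minimap2 in F1, though they tie in humans. It may be better at placing reads that belong nowhere, but that is unproven, and the ranking itself has slender support. Make minimap2 your starting point, and simulate Mo17 reads at 10-fold and 30-fold coverage. Compare the full set with reads originating mostly in one-to-one regions. If mismapping explains your errors, the filtered set should regain precision.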